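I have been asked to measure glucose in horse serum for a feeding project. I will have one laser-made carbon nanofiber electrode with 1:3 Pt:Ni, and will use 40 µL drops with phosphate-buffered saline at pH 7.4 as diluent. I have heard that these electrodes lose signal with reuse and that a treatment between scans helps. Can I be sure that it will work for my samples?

If I simply worked through the rack, I could mistake a fading electrode for lower glucose in the later horses. Oxidation current drops with reuse despite the negative pulse before each scan. That is known at 10 mM glucose, though my diluted samples may behave differently.

The remedy is a hold at −0.2 V for 60 s, which preserves reuse better than 0 or +0.2 V. I can rely on the procedure for this electrode in buffer and diluted human serum. Horse serum is a step beyond that, so I will use it and check recovery. My potentials are all versus Ag/AgCl.

First, I will condition the electrode with five full cycles, using fresh buffer each time.

Second, I will dilute the serum fivefold. Undiluted human serum reads roughly five times too low, and a stronger pulse does not rescue it.

Third, I will give each unstirred drop −0.9 V for 20 s and immediately scan from 0 to +0.8 V and back, beginning at 50 mV/s.

Fourth comes the step I must never skip. The drop stays where it is for the 60 s at −0.2 V, and only afterward do I replace it.

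Fifth, I will calculate R = |anodic current near +0.7 V / cathodic current near +0.5 V|, read it against buffer standards on this electrode, and multiply by five. The diluted samples should fall between the detection limit of about 0.3 mM and the linear limit of about 4 mM.

Finally, I will spike pooled horse serum with known glucose, include urate, ascorbate and salt controls, and repeat the pool through the run. I will follow its raw currents because R could conceal a decline.

I will hold after every scan, and report the horses' values once the pool shows steady currents and good recovery.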